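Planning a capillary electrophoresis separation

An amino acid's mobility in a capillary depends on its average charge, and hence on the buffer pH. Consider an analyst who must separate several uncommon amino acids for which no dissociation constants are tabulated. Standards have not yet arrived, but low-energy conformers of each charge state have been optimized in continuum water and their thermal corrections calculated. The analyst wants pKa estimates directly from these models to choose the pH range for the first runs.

Without empirical calibration, any solvent-model bias passes straight into the buffer choice. The familiar IEF-PCM, used with UAKS cavities, may place a pKa two units too high. The likely cause is its treatment of electron density that escapes the cavity.

The preferred model is therefore D-PCM with explicit charge compensation. In Gaussian 09, single points are requested with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and the additional input `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. The last keyword is essential, because the improvement of roughly half to one unit is lost without it. The radii are empirical, so neither cavity nor basis should be altered.

Water and hydronium receive identical treatment, allowing errors to cancel. After thermal corrections are added, the free energy of HA + H2O → A⁻ + H3O⁺ gives

pKa = ΔG/1.364 − 1.74,

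where ΔG is in kcal/mol at 298 K and every species is at 1 M.

Errors of one to two units remain, and nearer three for side chains, so trial buffers should bracket the estimates widely. Support for the protocol is limited, and known analogues should be calculated alongside the unknowns.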